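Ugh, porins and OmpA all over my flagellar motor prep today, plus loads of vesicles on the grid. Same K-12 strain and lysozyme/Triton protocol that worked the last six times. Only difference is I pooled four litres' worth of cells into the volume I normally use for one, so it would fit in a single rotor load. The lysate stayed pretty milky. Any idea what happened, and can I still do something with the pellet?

You almost certainly overloaded the lysis. Four times the cells left too little Triton per membrane, and probably too little lysozyme and EDTA, so outer membrane survived as vesicles and pelleted with your motors.

The pellet is worth re-extracting:

1. Resuspend it gently in your usual four-litre total volume of buffer, with 1% Triton and 5 to 10 mM EDTA at pH 8. Leave out magnesium, which stabilises outer membrane.
2. Add fresh lysozyme to 0.1 mg/mL and stir on ice for an hour. It should clear noticeably.
3. Spin at 10,000 g for 15 minutes, then pellet the motors from the supernatant as usual. Keep both pellets.
4. Check a grid. If vesicles persist, wash at pH 11 in Triton, then use a sucrose or CsCl gradient.

Try a small aliquot first, comparing extra Triton/EDTA with and without lysozyme. If only the lysozyme tube clears, undigested wall was the main obstacle. If the vesicles go but OmpA stays, wall fragments may still be holding it, so try 0.5 mg/mL lysozyme in Triton/EDTA for 15 minutes at 37 °C and pellet again. Skip high pH and CsCl if you need C rings, since harsh treatment strips them. In that case, a fresh prep is the better fallback.

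Next time, keep your normal volume per litre of culture and do several spins. To fit one rotor load, pool after the first high-speed pelleting, once most of the membrane is gone.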